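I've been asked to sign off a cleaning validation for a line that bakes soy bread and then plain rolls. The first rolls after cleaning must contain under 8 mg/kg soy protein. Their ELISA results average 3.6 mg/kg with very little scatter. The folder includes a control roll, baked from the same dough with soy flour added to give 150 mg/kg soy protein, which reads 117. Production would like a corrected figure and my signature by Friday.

These numbers arise when some fraction of the protein survives baking in recognisable form, dissolves and binds the antibody. My control puts that fraction at 78%, but only at 150 mg/kg. Using it would give 4.6 and an easy pass.

Baked egg can show about half the recovery at a few mg/kg that it shows near 100. That evidence is limited, and I don't know whether soy follows it. Low scatter can't tell me, since every extract would be equally biased. The rolls fail below 3.6/8, or 45% recovery, which I can't exclude. I won't sign yet.

I need rolls containing 0, 4, 8, 16 and 40 mg/kg, dosed before baking with diluted soy flour and calculated on finished weight. I'll extract them repeatedly with the samples and divide each mean reading by its true content. If recovery is flat, one factor will do. Otherwise I'll interpolate between the levels reading either side of 3.6. My signature requires the samples to read below a separately made 8 mg/kg roll by more than the uncertainty.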